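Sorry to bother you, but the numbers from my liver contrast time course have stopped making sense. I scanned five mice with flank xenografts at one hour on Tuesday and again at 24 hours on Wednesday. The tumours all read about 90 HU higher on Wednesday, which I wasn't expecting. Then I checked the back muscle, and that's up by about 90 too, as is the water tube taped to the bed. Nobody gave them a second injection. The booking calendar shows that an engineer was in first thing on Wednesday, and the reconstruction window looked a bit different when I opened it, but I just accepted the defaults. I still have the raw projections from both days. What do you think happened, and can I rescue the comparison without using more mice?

The engineer's visit probably changed the HU calibration or reconstruction defaults, since contrast can't brighten your water tube. You shouldn't need more mice.

1. Back up the projections, compare both days' logs, and ask the engineer what changed.
2. Reconstruct one mouse from both days with Tuesday's settings, including HU scaling and beam-hardening correction, keeping each day's own flat fields. If water agrees, process the rest.
3. If it doesn't, the tube or detector probably changed. Rescale each scan using its own readings: HU = 1000 × (value − water)/(water − air). Changed voltage or filtration would also require an iodine or matching contrast dilution series at both settings.

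Expect little tumour change after correction, since tumours and water rose equally. Correct the liver values too.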